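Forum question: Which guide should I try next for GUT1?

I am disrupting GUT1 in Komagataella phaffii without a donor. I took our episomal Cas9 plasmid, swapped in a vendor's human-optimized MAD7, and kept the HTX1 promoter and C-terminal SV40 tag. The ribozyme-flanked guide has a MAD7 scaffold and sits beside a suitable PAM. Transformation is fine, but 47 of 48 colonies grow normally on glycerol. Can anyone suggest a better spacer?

Best answer: Rebuild the nuclease cassette before buying spacers. The SV40 nuclear localization signal (NLS) serves Cas9 well in this yeast but usually leaves MAD7 nearly inactive, so even a good guide can look dead.

Remove SV40 and fuse full-length MAD7, minus its stop codon, in frame to the NLS of K. phaffii Set7, followed by a stop.

Choose the coding sequence at the same time. With Set7, human optimizations of the same protein can edit anywhere from about a fifth of colonies to most of them. Copy one already validated with Set7, base for base, and forbid vendor reoptimization. Failing that, compare several versions or use the developer's E. coli-optimized gene. Don't assume K. phaffii codons will help, because that pairing with Set7 can give nothing.

Keep your spacer for the retest. Score 40–70 random colonies for poor growth on glycerol and sequence several. The evidence for these pairings comes from one locus and one vector system, so run your present plasmid alongside to check the gain.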